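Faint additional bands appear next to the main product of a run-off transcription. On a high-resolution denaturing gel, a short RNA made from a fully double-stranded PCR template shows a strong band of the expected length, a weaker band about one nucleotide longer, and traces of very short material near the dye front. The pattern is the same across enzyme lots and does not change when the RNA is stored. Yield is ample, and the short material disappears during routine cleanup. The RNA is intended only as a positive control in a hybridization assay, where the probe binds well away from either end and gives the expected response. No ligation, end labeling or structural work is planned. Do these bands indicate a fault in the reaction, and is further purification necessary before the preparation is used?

No, these bands are normal, and the preparation needs no further purification for this use.

Phage polymerases such as T7 often add an untemplated nucleotide to the 3′ end of a run-off transcript, which accounts for the slightly longer band. The material near the dye front is almost certainly abortive product, released during initiation before the enzyme begins stable elongation. A pattern that holds across enzyme lots and during storage fits both explanations and argues against degradation.

Your cleanup already removes the short products, and an extra terminal nucleotide will not affect a probe that binds well away from the ends. Both long species count as valid target, so gel purification would only cost you time and yield.

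Measure the concentration after cleanup, since leftover NTPs inflate the A260, and store single-use aliquots at −80 °C in low-binding tubes. Make very dilute working solutions fresh. If the control will serve as a quantitative standard, include a DNase step before cleanup, because residual template can also bind the probe if it becomes denatured.

End heterogeneity would only be worth addressing for a later application that needs an exact 3′ end. In that case, a reverse PCR primer with 2′-O-methyl groups on its two 5′-terminal nucleotides reduces the extra addition.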